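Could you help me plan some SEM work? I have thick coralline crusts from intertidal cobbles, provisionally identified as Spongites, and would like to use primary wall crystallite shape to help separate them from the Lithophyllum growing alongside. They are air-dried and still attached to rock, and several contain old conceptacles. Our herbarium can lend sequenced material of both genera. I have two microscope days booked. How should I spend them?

Spend the first day on the sequenced material, comparing the hypothallus of both genera. In Lithophyllum, that tissue shows regular rhomboidal plates, whereas the abundant perithallus, and usually the epithallus, can look granular. Imaging whichever wall is convenient could therefore hide Lithophyllum among your other crusts.

Fracture vertically and locate the cells touching the rock, or else prostrate cells covering an old conceptacle near its pore canal. Where adjacent filaments meet, examine the outermost wall layer face-on, ignoring radial rods and the grainy lumen lining. In Lithophyllum, expect thin rhomboids roughly 0.3–0.4 µm wide.

This check is essential. Support comes from a few specimens of two Lithophyllum species, findings elsewhere are mixed, and other genera may also have hypothallial rhomboids. Photograph epithallial and meristem side walls too, since published schemes use them.

If the references differ consistently, score your unknowns in the same tissue on day two, using several cells each and recording the location. If they look alike, separate your crusts by other anatomy or DNA.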